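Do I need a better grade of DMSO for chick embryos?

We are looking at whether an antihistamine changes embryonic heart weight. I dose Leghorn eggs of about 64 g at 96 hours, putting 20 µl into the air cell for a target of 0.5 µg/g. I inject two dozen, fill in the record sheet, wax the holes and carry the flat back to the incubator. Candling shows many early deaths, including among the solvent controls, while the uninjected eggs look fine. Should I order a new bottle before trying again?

Before replacing the bottle, change what happens just after the injection. Your eggs apparently stand in the flat through the remaining injections, the paperwork and the waxing. Early embryos are reported to die more often after only a few minutes upright with DMSO in the air cell. They float to the highest point, so they probably meet the solvent before it has dispersed. Purer DMSO would not prevent that.

Finish each egg completely, ending with it sealed and horizontal, before beginning the next.

1. Run the incubator at 37.5°C and 60% humidity with the eggs lying lengthwise. Put a holder for sideways eggs next to your working hand.
2. Find and mark each air cell by candling. Randomly assign the viable eggs, and intersperse controls with drug eggs.
3. Prepare labels, hot paraffin and dosing solution before opening any shell. Multiply dose by egg mass and divide by volume: 0.5 × 64 ÷ 20 gives 1.6 µg/µl.
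4. Swab the blunt end of one egg with disinfectant and drill into its air cell.
5. Let the 20 µl fall onto the inner membrane, keeping the tip from going through.
6. Close the hole and turn the egg onto its side straight away. This should take seconds, and the record sheet comes after it.
7. Carry the eggs back lying down and scatter them randomly among the incubator positions. Keep them horizontal, with turning at six-hour intervals.

I cannot be certain this explains your losses, because the evidence is laboratory experience and the mechanism is unproven. Try the routine with solvent-only and uninjected eggs, and follow both by candling. Aim for roughly nine in ten alive on day 18. If the solvent group falls well short, have someone time you and inspect for membrane punctures. If both are satisfactory, lower the volume and recalculate the concentration.

Should heart weights eventually show no change, measure the drug in a few embryos from each dose group to establish that it got in.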